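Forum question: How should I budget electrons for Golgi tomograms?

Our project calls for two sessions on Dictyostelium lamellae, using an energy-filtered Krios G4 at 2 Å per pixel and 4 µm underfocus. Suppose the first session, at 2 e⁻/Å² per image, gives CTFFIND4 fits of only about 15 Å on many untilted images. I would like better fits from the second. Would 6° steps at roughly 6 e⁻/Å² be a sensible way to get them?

Best answer: Collect in 3° steps at about 3.2 e⁻/Å² per image, and look for better fits by measuring lamella thickness. In untilted images from a setup like yours, raising the dose from about 1 to 9 e⁻/Å² improves signal-to-noise and the confidence score, but the fit stops at roughly the same resolution. Thinner areas fit further.

Your first session will supply everything you need.

1. In each series, take the motion-corrected image at effective zero tilt. Allow for pretilt, since the lamella is not level when the stage reads zero.
2. Fit it in CTFFIND4 and record score and resolution separately.
3. Align the series by patch tracking, reconstruct it and measure local thickness in IMOD.
4. Plot fitted resolution against thickness for images of similar dose and defocus.

Expect smaller ångström values in thinner areas, with plenty of scatter. At your starting dose, thickness accounts for about a third of the variation. Only if the trend is missing should you examine fit settings, drift and contamination, and compare two doses at matched thickness before touching the milling.

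With the trend in hand, favour areas that are already thin and try a few thinner lamellae beside your normal ones. Milling a bad area further might not rescue it, because thick areas may also be more contaminated or less well vitrified.

Coarse steps have their own price. At fixed total dose on lamellae, 5° and 10° increments give larger alignment residuals and poorer ribosome template matching than 1–3°. A 3° series finds ribosomes as well as a 1° series in about a third of the time.

For session two, pick Golgi stacks in thin areas and collect dose-symmetrically over ±60° from the pretilt, every 3°, at about 3.2 e⁻/Å².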